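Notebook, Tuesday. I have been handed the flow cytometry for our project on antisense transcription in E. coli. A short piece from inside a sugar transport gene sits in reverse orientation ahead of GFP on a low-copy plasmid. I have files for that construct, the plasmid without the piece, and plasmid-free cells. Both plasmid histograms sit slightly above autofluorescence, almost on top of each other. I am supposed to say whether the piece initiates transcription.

My first impulse is to say no, but what would this plasmid read if the piece were silent? I have no sample that tells me. The empty plasmid makes some GFP, and the insert might cut that leak by interrupting read-through or destabilizing the message. A weak promoter could refill the gap. Collecting more events would only sharpen the wrong comparison, and plasmid-free cells account only for autofluorescence.

I need the same piece with its promoters dead. I'll look for sigma-70 −10 elements on both strands, using mapped starts if available, and change each −11 adenine to thymine without altering length or junctions. If two face GFP, I'll make both singles and the double. The double is my baseline, since losing one promoter can free its neighbor.

Then I'll run independent cultures of everything together and calculate intact minus fully inactivated fluorescence. A reproducible loss on mutation means activity. No loss means only that I detected nothing from those elements under these conditions. Today's answer is that the question remains open.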